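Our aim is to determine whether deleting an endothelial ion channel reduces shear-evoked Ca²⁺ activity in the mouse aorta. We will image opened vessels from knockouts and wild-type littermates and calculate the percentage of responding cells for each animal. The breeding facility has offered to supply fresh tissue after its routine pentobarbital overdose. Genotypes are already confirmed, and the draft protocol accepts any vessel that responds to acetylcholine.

The genotype comparison will use mice killed with CO₂ under the locally approved procedure. In rat carotids, Pentoject can suppress nearly all flow-evoked Ca²⁺ activity even in washed tissue, whereas another pentobarbital product, Euthatal, appears not to. This evidence has a single source and is not established for mice or aortas, so our choice is a precaution.

The draft acceptance rule would miss such suppression because acetylcholine responses survive it. Giving both genotypes the same drug would also offer no protection, since silencing both could make an essential channel look dispensable.

Before admitting any pentobarbital tissue, we will complete three steps.

1. We will document the product's brand, manufacturer, batch and excipients, along with any other drugs given.
2. We will compare it with CO₂ in a few wild-type mice, using identical shear without agonist and a separate acetylcholine challenge.
3. We will accept it only if flow responses are clear and comparable after both methods, and we will reassess any replacement product.

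Failure of both stimuli will prompt checks for damage or poor loading. Failure of flow alone will prompt checks of perfusion and drug records before we attribute it to genotype.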